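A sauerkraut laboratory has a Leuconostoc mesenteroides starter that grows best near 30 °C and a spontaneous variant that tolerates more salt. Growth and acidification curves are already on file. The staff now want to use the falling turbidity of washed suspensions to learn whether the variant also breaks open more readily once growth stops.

Turbidity roughly tracks intact cells, so percentage lysis is 100 × (1 − ODt/OD0), with blank-corrected OD600 at time t and time zero.

That loss depends on hydrolases, the wall they cut, and restraint exerted by an intact membrane. Triton X-100 disrupts the membrane in both strains, so strains differing only there can give matching curves. Plain buffer preserves the distinction, but if neither strain loses more than a few percent, their gap cannot exceed a few percent either. The comparison therefore needs more lysis without detergent, which moderate warming can supply.

It follows that each suspension should be split four ways: 30 °C and 37 °C, each with and without 0.05% Triton. Treat detergent-free 37 °C as a main comparison. Use at least three independent exponential cultures per strain, washed and resuspended to OD600 0.7 in 50 mM potassium phosphate, pH 7.0. Read every 15 minutes, weigh each condition's strain gap against culture variation, and repeat on another day.

The supporting evidence comes from one lactococcal family, and the membrane explanation is unproven. Check that 37 °C actually increases lysis in this Leuconostoc, and test sauerkraut separately.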